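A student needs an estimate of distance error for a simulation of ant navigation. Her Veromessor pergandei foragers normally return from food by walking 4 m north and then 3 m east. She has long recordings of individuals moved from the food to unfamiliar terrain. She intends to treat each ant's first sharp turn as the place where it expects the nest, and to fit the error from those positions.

Question 1: Why might her fitted error be too large?

The turn may begin the eastward leg, which ants can adopt without pheromone or known views. She would then be treating a point partway through the journey as its end.

Question 2: Does turning after only 2 m show that an ant is not retracing?

It does not, because switches can occur around 40–80% of the way to a bend. Direction is the test. From that point the fictive nest lies at atan2(3, 2), or about 56°, whereas the next leg runs at 90°.

Question 3: What should she do before fitting?

She should segment the recordings at turns beyond 60° sustained over at least 20 cm, then Rayleigh-test each segment's headings across ants (Z = nr², for n ants and mean resultant length r). Directed second segments whose 95% confidence interval fits east, but not the nest bearing, support retracing. She should take search positions only from where headings become scattered. The behaviour is known from few colonies, so she must verify it in hers.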